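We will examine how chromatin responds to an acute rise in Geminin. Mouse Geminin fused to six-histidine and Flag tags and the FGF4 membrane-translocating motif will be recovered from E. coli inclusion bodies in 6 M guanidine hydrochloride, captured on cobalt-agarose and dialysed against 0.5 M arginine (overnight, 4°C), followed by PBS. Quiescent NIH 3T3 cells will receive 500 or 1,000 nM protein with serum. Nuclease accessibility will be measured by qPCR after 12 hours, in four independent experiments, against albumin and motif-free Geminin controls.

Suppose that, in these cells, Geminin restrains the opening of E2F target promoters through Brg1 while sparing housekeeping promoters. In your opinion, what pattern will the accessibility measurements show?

The prediction depends on enough functional Geminin reaching the nucleus, so the protein is best followed from the inclusion bodies onwards. Guanidine unfolds it, and failed refolding or obstructive tags could prevent it from binding Brg1. Geminin, however, is small and largely disordered, with a coiled coil that can readily reassemble and no cofactor to reload. Its Brg1 interaction relies on an acidic C-terminal stretch that needs little folding, and the tags are short. Most of the preparation would have to be inactive to abolish the effect, which is unlikely.

During dialysis, arginine limits aggregation, and the PBS step then removes both arginine and residual guanidine, so neither should reach the cells in meaningful amounts. The hydrophobic motif may cause some precipitation in PBS, but this costs yield without altering the dose, provided the concentration is measured on the cleared solution.

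In culture, some protein will remain bound to serum components or trapped in endosomes, and some that reaches the nucleus will be destroyed through APC/C–Cdh1, which is active in quiescence and early G1. This is the most substantial loss. Nevertheless, each millilitre at 500 nM holds roughly 3 × 10¹⁴ molecules, or hundreds of millions per cell, so the medium provides a continuing supply. Endogenous Geminin is very low at this stage, and even modest sustained entry should represent a real rise. Turnover is more likely to limit the size of the response than to erase it.

Under the stated supposition, E2F target promoters should become nuclease-accessible by 12 hours of serum stimulation in both the albumin and motif-free controls, but remain relatively protected with cell-permeable Geminin, probably more so at 1,000 nM. Protection will appear as more intact template, and hence a smaller Ct shift between digested and undigested samples. Housekeeping promoters should remain similarly accessible in every group.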